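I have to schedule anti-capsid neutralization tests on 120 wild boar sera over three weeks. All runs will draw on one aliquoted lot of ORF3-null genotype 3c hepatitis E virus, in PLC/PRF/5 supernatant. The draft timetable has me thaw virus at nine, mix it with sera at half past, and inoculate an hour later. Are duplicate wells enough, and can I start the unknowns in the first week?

Variation between virus batches is the obvious concern over three weeks, but a single lot takes care of it.

What the timetable never establishes is that the reagent has a clear path to its target. A blocked path lowers every replicate together, so averaging can't repair it. I'm reminded of lipid transfer between cells, which can go undetected across a fine-pored insert although unfiltered donor medium reveals it, perhaps because the carriers are too big to pass.

My antibodies would be the stranded cargo, and the viral envelope the insert. Positive boar would score negative, and I might mistake the scatter for a need for more wells.

The knockout doesn't spare me this. PLC/PRF/5 cells shed ORF3-null virus at roughly wild-type RNA levels and still quasi-enveloped, so I must book time to strip it. That means 1% sodium deoxycholate for 2 hours at 37°C, then a 50 kDa ultrafilter at about 3,300 × g for 10 minutes.

The first round of plates goes to titrating treated virus and checking processed blank medium for toxicity. The second goes to known positive and negative sera against treated and mock-treated stock. I'll judge duplicates from the spread with treated virus, and start the unknowns only when the positive serum gives a dose-dependent curve.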